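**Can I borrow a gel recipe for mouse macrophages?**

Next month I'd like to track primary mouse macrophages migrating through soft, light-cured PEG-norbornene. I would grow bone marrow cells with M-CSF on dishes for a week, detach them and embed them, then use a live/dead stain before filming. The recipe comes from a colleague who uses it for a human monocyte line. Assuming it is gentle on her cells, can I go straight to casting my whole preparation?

Run a small survival pilot before committing the preparation. A recipe that is gentle on monocytes need not suit macrophages. Human THP-1 macrophages differentiated on plastic can do poorly when encapsulated in photocured PEG that they tolerate as monocytes. Reports from different labs are mixed, and for primary mouse cells this is only a risk.

With THP-1, the default is to embed monocytes and then apply 200 nM PMA for 72 hours. Your equivalent would be embedding marrow precursors and supplying your usual M-CSF, but that adaptation needs testing, including confirmation of macrophage markers.

Make about three gels with precursors and three with detached macrophages. Count live cells before casting and on days 1 and 3, and follow the precursor gels until differentiation is complete. Put some detached macrophages back on a dish. If they die there too, improve your harvest or culture conditions. If neither kind of gel supports cells, revisit the material and light exposure.

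Keep your plan if the embedded macrophages survive and function well. Otherwise, switch to differentiating in the gel once the pilot shows that it works.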